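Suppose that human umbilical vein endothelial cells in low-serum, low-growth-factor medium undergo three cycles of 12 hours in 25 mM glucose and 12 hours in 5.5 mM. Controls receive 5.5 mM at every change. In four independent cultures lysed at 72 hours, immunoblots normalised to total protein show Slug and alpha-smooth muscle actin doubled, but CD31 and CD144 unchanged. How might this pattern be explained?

Your two sets of markers need not move together. Slug is an early regulator of endothelial-to-mesenchymal transition, and alpha-smooth muscle actin can rise from a low baseline while cells still hold abundant CD31 and CD144. A blot also averages the culture, so a responding minority could double the mesenchymal signals with little effect on the endothelial totals.

I did consider osmolality, since your controls do not match it. The extra 19.5 mM glucose adds roughly 7%, a mild change that endothelial cells readily compensate for. It would have to double both proteins by itself to overturn your reading, which is less likely than glucose metabolism acting through oxidative stress and TGF-beta signalling. Cycling 19.5 mM mannitol on top of 5.5 mM glucose would check this. Low serum and repeated medium changes can also stress these cells, but your controls share both.

The likeliest explanation is an early or partial endothelial-to-mesenchymal transition, with mesenchymal proteins induced while endothelial identity is retained. Co-staining for alpha-smooth muscle actin and CD144 would show whether the same cells carry both and whether junctions have loosened. You would need a constant 25 mM arm before attributing the effect to fluctuation specifically.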